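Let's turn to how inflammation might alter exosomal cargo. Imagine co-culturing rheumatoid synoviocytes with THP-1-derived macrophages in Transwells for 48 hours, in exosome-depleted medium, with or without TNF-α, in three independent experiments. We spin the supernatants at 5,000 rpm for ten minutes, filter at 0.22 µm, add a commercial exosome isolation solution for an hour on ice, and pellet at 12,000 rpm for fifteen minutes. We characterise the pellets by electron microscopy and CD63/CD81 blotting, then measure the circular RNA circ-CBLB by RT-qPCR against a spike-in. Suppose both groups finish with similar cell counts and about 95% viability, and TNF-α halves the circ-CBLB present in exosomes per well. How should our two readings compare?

I first want to know what else could carry circ-CBLB into these pellets. Precipitation reagents are not very selective, and small organelle fragments or RNA-protein complexes from broken cells could pass a 0.22 µm filter and come down with the exosomes. Electron microscopy and CD63/CD81 blots would confirm that vesicles are present without proving that all the RNA is inside them.

How much contamination would matter? If the true exosomal signals are 100 and 50, a shared background of 20 moves the ratio only to 0.58. Even a background as large as the whole control signal leaves it at 0.75. To erase the decrease, TNF-α would have to add contaminating circ-CBLB equal to half the control exosomal amount. Cells hold much more RNA than their exosomes, so I would worry if TNF-α were killing them. But both groups have similar counts and about 95% viability, the spin and filter remove dead cells and larger fragments, and unprotected RNA, even circular RNA, is exposed to endonucleases in the medium. I see no good reason to expect debris to dominate or to differ much between groups.

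I also wonder whether normalisation could hide the change. An endogenous reference might shift with TNF-α, but a fixed spike-in added at extraction will not. With equal fractions of each well processed, it preserves the per-well comparison. It does not correct precipitation losses, but those should be proportionally similar in the same medium.

I therefore expect the TNF-α reading to be about half the untreated reading, or roughly one cycle later after spike-in correction, with any shared background making the drop slightly smaller. That reflects less exosomal circ-CBLB per co-culture well, which could come from fewer exosomes or less of the RNA in each.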